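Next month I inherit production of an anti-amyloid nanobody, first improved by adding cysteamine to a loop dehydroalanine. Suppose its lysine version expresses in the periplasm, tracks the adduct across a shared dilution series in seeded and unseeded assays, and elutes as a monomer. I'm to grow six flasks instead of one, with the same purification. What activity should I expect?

Replacing a chemical product with its genetic imitation makes me pause, because a reaction may contribute something that a codon can't. With dehydroalanine, that might be a D residue or an altered loop, and lysine can indeed miss the adduct's gain.

That trap requires a gain that depends on the chemical route. Here, however, the encoded protein already gives the same curves dose for dose, both with seeds and without. That is agreement in potency and in kinetic mechanism, which is what justifies switching. Growing more flasks won't change which molecule the cells make.

I expect adduct-level inhibition per mole. I'll express the lysine version, purify it as usual and leave the modification reagents off the order.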